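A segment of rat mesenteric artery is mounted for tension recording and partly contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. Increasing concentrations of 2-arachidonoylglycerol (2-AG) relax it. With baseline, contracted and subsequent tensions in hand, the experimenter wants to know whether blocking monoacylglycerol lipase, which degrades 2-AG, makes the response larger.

Let B be baseline tension, C contracted tension and T current tension. Percentage relaxation is R = 100 × (C − T)/(C − B).

Suppose 2-AG removes tension A, while the inhibitor itself removes tension D. Treating these as roughly additive gives R = 100 × (A + D)/(C − B). Any D therefore looks like potentiation. If that tone disappears before C is read, the denominator shrinks instead. Extra phenylephrine may restore C, but leaves the drug acting.

It follows that the usable inhibitor concentration is capped where D becomes detectable. JZL184 above 300 nM and methylarachidonoyl fluorophosphonate (MAFP) above 30 nM reportedly relax these arteries, so the 1–10 µM used in homogenates risks confounding R.

Because both bind covalently, time can compensate for lower concentration. Incubate with 300 nM JZL184 or 30 nM MAFP for 40 minutes, which is enough to enhance the response, then add 2-AG cumulatively from 1 nM to 10 µM.

The thresholds are poorly documented, so first estimate D by comparing inhibitor alone with vehicle for a full curve's duration. Lower the concentration if it reduces tone.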